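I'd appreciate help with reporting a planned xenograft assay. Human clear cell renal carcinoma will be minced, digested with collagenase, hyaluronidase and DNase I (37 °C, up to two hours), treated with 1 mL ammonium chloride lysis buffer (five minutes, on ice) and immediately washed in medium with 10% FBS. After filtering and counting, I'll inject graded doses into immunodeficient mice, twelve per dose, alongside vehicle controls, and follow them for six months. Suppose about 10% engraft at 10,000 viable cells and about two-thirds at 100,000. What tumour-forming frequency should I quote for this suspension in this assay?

I first wonder whether the ammonium chloride could injure tumour cells that still count as viable. Red cells lyse because their abundant anion exchanger drives rapid salt and water entry, whereas carcinoma cells are much less susceptible. Five minutes on ice followed by immediate washing should cause little more than a transient pH disturbance. It would have to disable about half the tumour-forming cells to rival this assay's uncertainty, which seems unlikely.

I take the warm digestion and filtering more seriously, since they remove matrix contacts and may lose fragile, lipid-rich carcinoma cells, leaving leukocytes and stroma well represented in the count. That could matter considerably if I were estimating the frequency among cancer cells in the intact tumour. Here, though, the quantity is defined for the suspension as injected, so those effects are part of what is being measured.

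I also check whether engraftment depends on cells helping one another at high doses, which would undermine a single frequency. Under a single-hit Poisson model, the fraction of tumour-free mice is exp(−frequency × dose). Ten percent engraftment gives 0.105 units per 10,000 cells, or 1 in 95,000. Two-thirds gives 1.10 per 100,000, or 1 in 91,000. The doses agree, so I see no sign of cooperation.

Assuming the vehicle controls stay clear, I would quote about one tumour-forming cell per 90,000 viable cells injected, with a rough 95% interval of 1 in 50,000 to 1 in 180,000. I would state the preparation, mouse strain, injection site and six-month endpoint alongside it.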